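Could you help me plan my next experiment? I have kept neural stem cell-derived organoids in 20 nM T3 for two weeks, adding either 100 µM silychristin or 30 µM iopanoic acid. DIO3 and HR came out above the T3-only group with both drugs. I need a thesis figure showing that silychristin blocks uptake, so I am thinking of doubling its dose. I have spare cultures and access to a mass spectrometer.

Keep your dose. Both drugs can raise those genes during prolonged T3 treatment, so expression neither rules out blockade nor identifies its mechanism. Repeat with organoid-free T3 wells, sampling medium 48 hours after the final complete change. Plot depletion, which is 1 − (T3 with organoids / T3 without organoids). Inhibition should reduce it while the tissue stays healthy. Beside it, plot 3,3′-T2 / (3,3′-T2 + 3′-T1). Expect little change with transport inhibition and a large rise with deiodinase inhibition. This rests on one laboratory's work, so check that your two drugs separate.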